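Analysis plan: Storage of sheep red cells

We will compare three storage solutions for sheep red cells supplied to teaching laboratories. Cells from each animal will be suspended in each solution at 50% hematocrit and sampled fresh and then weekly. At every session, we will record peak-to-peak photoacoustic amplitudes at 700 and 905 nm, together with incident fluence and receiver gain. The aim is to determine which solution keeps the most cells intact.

A quick reading would report a declining signal as loss or degradation of hemoglobin. In concentrated suspensions, however, rupture alone can lower near-infrared amplitude while the hemoglobin content stays fixed. We therefore expect apparent hemoglobin to follow intact-cell hematocrit, falling by roughly one percent for each percent lysed.

**Baselines.** Every animal and solution will have its own fresh, unlysed reference, with hematocrit H0 measured by centrifugation. This is essential, because a weak signal alone cannot separate lysis from a low starting cell content.

**Standards.** Part of each fresh suspension will be completely lysed, clarified and blended back with intact material to represent 0, 5, 10, 20 and 30% lysis.

**Calculation.** Geometry will remain fixed across sessions, and amplitudes will be normalized by fluence and gain. Using deoxyhemoglobin and oxyhemoglobin extinction coefficients, we will solve P(λ) = εHb(λ)·a + εHbO2(λ)·b at the two wavelengths. Apparent hemoglobin will be T = a + b, with T0 denoting the reference value. Our primary outcome will be the lysed fraction, 1 − T/T0, accompanied by intact hematocrit, H0·T/T0.

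**Correction.** Because the raw formula tends to overshoot at higher lysis, we will regress estimated on known lysis in the standards and invert that fit before comparing solutions.

**Quality control.** An independent assay will verify that total hemoglobin is conserved, particularly after clarification. We will investigate disagreements with spun hematocrit exceeding about 10% in samples below 15% lysis. Saturation, b/T, will be checked separately because it may read low. It will not serve as a damage measure, since the shared signal loss largely cancels in a ratio.

**Limits.** Support for this approach is thin and cannot be assumed to extend to stored sheep cells. We will proceed only if our standards show a reproducible decline. Replicates will set the detection limit, and estimates above 30% will be flagged as outside calibration.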